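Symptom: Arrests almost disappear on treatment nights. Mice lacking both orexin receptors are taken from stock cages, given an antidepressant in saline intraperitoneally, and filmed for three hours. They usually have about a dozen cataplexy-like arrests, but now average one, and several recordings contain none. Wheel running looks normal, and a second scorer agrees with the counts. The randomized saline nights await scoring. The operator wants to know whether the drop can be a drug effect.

Counts this low arise when either the drug or its delivery suppresses arrests. Delivery is a concern when mice have pontine cannulas and are infused shortly before recording, since even vehicle can then nearly abolish arrests. These mice were injected intraperitoneally, a route by which saline leaves the rate close to normal, so drug suppression is the natural reading.

Score the saline nights and make the usual within-mouse comparison, keeping the zero counts. Report the rate ratio with its confidence interval. No procedural discount or redesign is needed.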